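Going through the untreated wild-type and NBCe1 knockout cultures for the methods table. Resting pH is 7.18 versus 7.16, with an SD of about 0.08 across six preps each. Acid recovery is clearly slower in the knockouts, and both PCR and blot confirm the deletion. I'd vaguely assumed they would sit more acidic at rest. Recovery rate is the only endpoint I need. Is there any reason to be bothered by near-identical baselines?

No, near-identical baselines are entirely compatible with a working knockout. Resting pH is the point where acid loading and extrusion balance, and other transporters, such as sodium-hydrogen exchange, can maintain it. NBCe1 can also sit close to equilibrium at rest, then contribute strongly after an acid load. With the deletion confirmed two ways and recovery clearly slower, your results fit together.

The similar baselines actually help, because both genotypes are recovering towards much the same value. Just compare rates at the same intracellular pH, since recovery speeds up with deeper acidification. If your acid loads reached different minima, you can take slopes over a shared pH window from the existing traces. You would only need buffering capacity if you wanted to report proton flux.

For the table, give the means and SDs with n as six preps per genotype. I'd write "resting pH was similar", since the 95% confidence interval on the difference is roughly 0.1 units either way, assuming independent preps. There's no need for extra experiments, so carry on with recovery rate as planned.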